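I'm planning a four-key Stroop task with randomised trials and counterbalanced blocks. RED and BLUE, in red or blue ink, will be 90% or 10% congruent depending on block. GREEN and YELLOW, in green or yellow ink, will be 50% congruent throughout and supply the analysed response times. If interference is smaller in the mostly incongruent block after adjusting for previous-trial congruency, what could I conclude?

Comparing differently composed lists invites a confound, since anything that speeds one list's congruent trials inflates the contrast. Often a word retrieves its last response from several trials back, escaping previous-trial adjustment. Labs disagree on how much this explains, so it needs checking when the analysed words are themselves biased.

Yours aren't. For GREEN and YELLOW, the last response matches half the time, on either trial type and in either block. Retrieval therefore favours neither list, and these words predict no particular response.

Run your planned model. You could conclude that the effect transfers to unbiased items, which is consistent with list-wide control and isn't explained by word–response matches.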